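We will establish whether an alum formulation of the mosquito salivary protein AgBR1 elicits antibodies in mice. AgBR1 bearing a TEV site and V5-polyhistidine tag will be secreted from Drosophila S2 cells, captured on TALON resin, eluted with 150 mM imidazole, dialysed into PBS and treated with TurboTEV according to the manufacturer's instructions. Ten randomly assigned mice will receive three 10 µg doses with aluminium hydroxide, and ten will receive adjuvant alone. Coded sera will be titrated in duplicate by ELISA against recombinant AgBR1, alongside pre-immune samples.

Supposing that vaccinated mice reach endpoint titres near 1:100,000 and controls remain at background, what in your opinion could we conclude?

The main thing I would weigh is what else the vaccine and ELISA coating might share. TEV cleavage may be incomplete, and you describe no step to remove the released tag, so some antibodies could recognize V5 or polyhistidine. To overturn your conclusion, though, these would have to account for essentially the whole titre. The tag is a few dozen residues beside a foreign protein of several hundred, most should be cleaved, and free peptide is poorly immunogenic and coats plates poorly. A minor contribution is much likelier.

Residual TurboTEV and S2 proteins raise the same question. At usual ratios, the protease is roughly one or a few percent of the protein, and affinity capture should leave AgBR1 dominant. These could attract some antibody, but are unlikely to explain 1:100,000 while 10 µg doses of AgBR1 in alum elicit nothing. Even if they contributed half the signal, the titre would move by only about one twofold dilution.

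I would conclude that the formulation elicits a strong antibody response to recombinant AgBR1 in mice. An unrelated, similarly tagged and processed S2 protein would measure any small nonspecific share if you need it. Recognition of native salivary AgBR1 and protection remain separate questions.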